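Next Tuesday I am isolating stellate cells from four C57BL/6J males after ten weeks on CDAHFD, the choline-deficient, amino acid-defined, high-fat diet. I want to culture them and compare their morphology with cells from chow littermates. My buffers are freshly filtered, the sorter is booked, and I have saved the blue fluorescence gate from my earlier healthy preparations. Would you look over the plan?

Change the buffers first. Filtration cannot remove bacteria inside the liver, probably gut-derived, which can spoil every CDAHFD preparation. Everything after EGTA needs 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin, for littermates too. Sterility isn't guaranteed, so continue antibiotics in culture and inspect daily.

Also, don't expect fibrosis simply to empty the droplets. Your blue gate may include swollen, droplet-filled cells that fluoresce green at 488 nm excitation. Separate these gently, using chow to set the threshold. They are fragile and probably stellate, but stain to exclude macrophages.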